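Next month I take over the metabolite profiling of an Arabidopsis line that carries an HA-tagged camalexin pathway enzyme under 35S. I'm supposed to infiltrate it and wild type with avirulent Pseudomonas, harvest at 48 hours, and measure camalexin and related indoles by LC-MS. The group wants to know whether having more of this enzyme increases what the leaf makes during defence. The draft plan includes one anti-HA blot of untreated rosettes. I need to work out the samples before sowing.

The profiles only answer the question if the line has more enzyme than wild type while both are infected. The planned blot can't show that, for two reasons.

First, 35S output in Pseudomonas-infiltrated Arabidopsis can decline, hold or increase over about a day. Labs have had mixed results and the reason is still open, so I can't predict this construct. Second, infection induces camalexin biosynthesis genes. Induction of a native copy can wipe out a transcript lead of around fivefold, and anti-HA would never reveal it.

I'll sow for four groups: the line and wild type, each given bacteria or mock solution. Each group needs at least three plants per harvest. With one harvest at 14 to 20 hours and another at 48 hours, that makes 24 plants or more. I'll collect only infiltrated leaves and split each frozen powder, so that expression and metabolites come from the same material.

The assay has to see both sources of enzyme. My first choice is an antibody against the enzyme itself, with tagged and native bands summed and normalised to total protein. Failing that, I'll use RT-qPCR within the shared coding region, with references that infection leaves steady, and limit my claim to transcripts.

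For each harvest I'll work out two ratios. The infected line over the mock-treated line tells me whether its level has moved. If it hasn't, the uninfected figure can stand for this strain, dose and timing. If it has, I'll quote the infected figure. The infected line over infected wild type matters more, because it tells me whether there is any surplus to test.

If that second ratio is clearly above one at both harvests, I'll read the profiles as a test of overexpression. If it isn't, and the profiles match, I'll tell the group that the question remains open and keep the enzyme on our list.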